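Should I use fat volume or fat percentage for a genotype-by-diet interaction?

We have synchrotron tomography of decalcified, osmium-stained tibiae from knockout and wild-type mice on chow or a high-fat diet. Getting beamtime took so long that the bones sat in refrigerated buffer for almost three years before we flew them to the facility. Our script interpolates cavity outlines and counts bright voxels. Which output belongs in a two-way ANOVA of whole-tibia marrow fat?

Neither is trustworthy until you know that the marrow stayed inside. Tibiae stored for years and flown can tear open along the proximal shaft. Escaped marrow reduces fat volume, and it reduces fat percentage too, since the vacant space stays in the denominator. Your script may draw straight across the tear, while the distal end looks perfectly normal.

Return to the unsegmented slices with coded filenames. Adjust the display until the decalcified wall is visible, and classify every bone as intact or ruptured, looking for a breach with absent or protruding marrow.

Count ruptures in all four groups, because uneven losses can either manufacture an interaction or erase one. Within each group and sex, compare the two classes regionally. Leakage should depress proximal and total fat while leaving distal fat similar.

Then run your ANOVA on intact bones, using volume for the amount of fat or percentage to allow for cavity size. Show ruptured bones separately and give each region's sample size. No established factor corrects their values. Record the handling too, although its causal role remains unproven.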